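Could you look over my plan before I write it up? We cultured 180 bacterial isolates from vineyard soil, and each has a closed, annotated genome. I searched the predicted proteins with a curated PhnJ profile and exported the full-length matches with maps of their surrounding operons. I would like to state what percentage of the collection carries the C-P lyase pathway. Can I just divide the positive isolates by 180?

Yes, count each positive isolate once, divide by 180 and multiply by 100. Use the maps you already exported to leave out any isolate whose pathway is plainly incomplete, as you would in any annotation job.

A phnJ tally becomes unreliable when it is built from short metagenomic reads. A fragment of 30 to 40 amino acids can resemble PhnJ while belonging to a protein with another job, and such matches can swamp a rare pathway. With those data, you would need several required subunits to agree in abundance, taxonomy and trend before quoting a percentage.

Your genomes are closed, so each match is an entire protein in a known organism, with its neighbors in view. There are no anonymous fragments to misassign, and separate abundance estimates for the partner genes would add nothing.

Give the profile and threshold in your methods. Describe the figure as genetic potential within your cultured collection, since culturing selects only some soil bacteria and a genome does not show that the pathway is active.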